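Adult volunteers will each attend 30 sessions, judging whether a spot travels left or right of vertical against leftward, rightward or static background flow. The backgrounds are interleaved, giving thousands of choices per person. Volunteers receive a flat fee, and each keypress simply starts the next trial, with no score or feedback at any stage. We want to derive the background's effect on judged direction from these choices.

Prolonged testing teaches observers to cancel an illusion when rewards or feedback make compensation pay. Here no outcome depends on the answer, so there is no reward boundary to adjust and ordinary offline fitting applies.

An observer answers "right" when direction x plus Gaussian noise of standard deviation S exceeds a midpoint M. Allowing lapses at rate λ gives Pr(right) = λ + (1 − 2λ)Φ((x − M)/S), where Φ is the cumulative normal. Fit this per person and background. Subtract the static midpoint from each moving one, which cancels any shared response bias, and report the differences with confidence intervals.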